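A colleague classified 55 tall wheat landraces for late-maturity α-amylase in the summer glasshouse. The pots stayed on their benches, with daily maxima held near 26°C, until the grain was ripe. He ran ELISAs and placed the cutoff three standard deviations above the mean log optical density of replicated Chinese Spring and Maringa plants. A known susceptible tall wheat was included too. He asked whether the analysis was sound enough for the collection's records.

His choice of negatives is sound. The concern with Chinese Spring and Maringa arises when plants raised in warmth receive a cool shock during grain filling. Their resistance, which comes from LMA-1 on chromosome 7B, may then give way and make the cutoff too lenient. Such screens should rely on lines like Hartog and Janz, confirmed low in each run. Not every laboratory sees this, so he should test the standards with and without cooling if he ever adds that treatment.

These pots, however, remained at steady glasshouse temperatures through ripening. There was no shock to induce the standards, and susceptible tall wheats express the enzyme unaided. This is the traditional use of these controls.

He should finish as usual by confirming that the susceptible check reads clearly high, keeping his calculated cutoff, and repeating any borderline accessions. The three-deviation rule needs the ordinary local validation against known material. He can then enter the classifications with a note of the growing conditions, and he needs no additional negatives.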